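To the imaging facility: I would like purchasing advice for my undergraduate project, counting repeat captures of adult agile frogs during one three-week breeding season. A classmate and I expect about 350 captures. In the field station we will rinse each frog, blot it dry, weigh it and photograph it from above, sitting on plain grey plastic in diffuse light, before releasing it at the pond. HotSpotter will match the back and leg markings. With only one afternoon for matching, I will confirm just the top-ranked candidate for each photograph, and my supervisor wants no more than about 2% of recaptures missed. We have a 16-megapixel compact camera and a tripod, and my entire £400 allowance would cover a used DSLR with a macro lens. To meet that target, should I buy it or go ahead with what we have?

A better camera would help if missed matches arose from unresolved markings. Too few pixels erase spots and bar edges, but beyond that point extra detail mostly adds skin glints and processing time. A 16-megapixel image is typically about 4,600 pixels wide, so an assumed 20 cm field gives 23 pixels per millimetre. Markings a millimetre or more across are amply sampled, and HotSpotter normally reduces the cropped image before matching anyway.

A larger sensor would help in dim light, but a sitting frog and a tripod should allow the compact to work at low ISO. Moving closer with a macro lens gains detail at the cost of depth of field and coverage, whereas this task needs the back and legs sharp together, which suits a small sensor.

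Detail is sufficient, so the remaining risk lies in whatever differs between two photographs of one frog. Its pigment pattern should last three weeks, but folded legs can hide different bars each time, and any sheen or shading moves with posture. Holding the legs in a standard position addresses the hidden bars. Blotting and diffuse light would seem to address the rest, and the description gives no reason to doubt them.

Only experimental evidence, still sparse, suggests otherwise. Even dried, shaded frogs retain gloss and small shadows from skin and muscle that mislead the software. Held dry, about one recapture in twenty or more fails to rank first, which is too many for a 2% target. Shallow water largely removes these artefacts, and combined with restraint it makes such failures rare.

Keep the £400 and change the photography. After weighing, briefly submerge each rinsed frog in a plain container with just enough clean, amphibian-safe water to cover it. The classmate should gently draw the hind legs back by the ankles, leaving the bars uncovered and the knees slightly bent. Shoot straight down through still water, shaded and without flash. Early on, check that independently repeated photographs of about 20 frogs rank their partners first, which would expose a serious fault without proving the 2% rate.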